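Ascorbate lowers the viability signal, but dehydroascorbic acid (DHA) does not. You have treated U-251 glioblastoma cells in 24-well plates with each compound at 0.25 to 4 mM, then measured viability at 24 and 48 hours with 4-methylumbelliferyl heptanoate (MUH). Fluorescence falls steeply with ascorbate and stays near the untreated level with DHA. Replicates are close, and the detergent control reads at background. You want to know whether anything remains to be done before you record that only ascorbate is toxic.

Check the flat DHA result by staining the same wells with sulforhodamine B (SRB) and counting cells in parallel wells. If the plates are gone, repeat the experiment.

MUH measures total esterase activity, which follows cell number only while activity per cell is constant. After a few millimolar DHA, fluorescence can look normal in wells holding as little as half the control's cell protein. The remaining cells may be more active, but that explanation is untested. Ascorbate's toxicity shows up readily by all three methods, so confirming it says nothing about DHA. Neither do close replicates or a working detergent control.

1. Seed separate plates for 24 and 48 hours, at a density that keeps untreated wells within both assays' linear ranges. Image parallel wells for counting from before dosing onward.
2. At each endpoint, wash with PBS and add 100 µg/mL MUH in medium without serum or phenol red. Incubate for up to an hour at 37 °C, then read at 355 nm excitation and 460 nm emission.
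3. Immediately wash twice with cold PBS. Fix in 10% trichloroacetic acid for 30 minutes at 4 °C, rinse four times with water, and dry.
4. Stain with 0.4% SRB in 1% acetic acid for 10–30 minutes. Rinse in 1% acetic acid and dry.
5. Dissolve the dye in 10 mM Tris base and read absorbance at 520 nm minus that at 620 nm.
6. Calculate 100 × (treated − blank) / (untreated − blank) for each assay, and report both at every dose.

If SRB and counts fall while MUH stays level, follow SRB and counts, and record DHA as active but weaker than ascorbate. Use a dead-cell stain before claiming killing, since slower growth also leaves fewer cells. Evidence for this mismatch is limited to a few glioblastoma lines. MUH alone is reasonable once it matches counts for your compound, doses and cells.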